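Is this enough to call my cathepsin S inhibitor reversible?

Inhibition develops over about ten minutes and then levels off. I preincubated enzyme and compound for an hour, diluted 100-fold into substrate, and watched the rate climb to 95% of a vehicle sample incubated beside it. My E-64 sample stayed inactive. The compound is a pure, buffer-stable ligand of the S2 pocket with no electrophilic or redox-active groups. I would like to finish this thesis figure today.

Yes, report it as reversible, and state the one-hour preincubation in the legend. Recovery after a short incubation can mislead when a compound carries a mild electrophile, such as an unsaturated ester, which may inhibit within minutes but need hours to attach permanently. Such compounds need an overnight comparison. Yours has no reactive group, so there is no slow bond formation to wait for. Binding had levelled off, activity returned almost fully against a control of the same age, and your irreversible reference behaved properly. Go ahead with the figure.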